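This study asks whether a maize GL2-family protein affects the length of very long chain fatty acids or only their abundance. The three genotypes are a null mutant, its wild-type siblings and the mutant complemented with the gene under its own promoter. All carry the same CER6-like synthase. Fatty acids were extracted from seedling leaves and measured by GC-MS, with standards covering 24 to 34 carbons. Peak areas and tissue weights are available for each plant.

The usual analysis reads function directly from chain-length profiles, which can mislead in yeast because the expression regime or host may conceal extension. There, an unchanged ceiling would warrant retesting under GPD on glucose for 72 hours in a wild-type diploid. These profiles come from maize leaves under native regulation, so that concern does not apply. We will normalize to tissue weight and compare total amount and chain-length distribution separately across genotypes. Selective loss of the longest chains in the mutant, restored by complementation, will support a role in extension.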